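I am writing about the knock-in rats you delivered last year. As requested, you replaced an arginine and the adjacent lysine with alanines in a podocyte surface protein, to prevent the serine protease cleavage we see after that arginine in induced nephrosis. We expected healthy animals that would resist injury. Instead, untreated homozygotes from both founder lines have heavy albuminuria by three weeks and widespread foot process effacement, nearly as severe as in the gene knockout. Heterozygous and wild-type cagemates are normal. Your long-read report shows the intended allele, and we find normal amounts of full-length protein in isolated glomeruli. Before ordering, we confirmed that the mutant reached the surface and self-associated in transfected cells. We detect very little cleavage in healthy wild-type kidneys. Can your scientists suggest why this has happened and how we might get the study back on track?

Our best explanation is that replacing both basic residues has produced a nearly inactive protein. We recommend changing only the arginine to glutamine, which keeps similar bulk and may block most cleavage with the lysine intact. Two lines with the same recessive, knockout-like disease make an off-target mutation unlikely. Normal abundance, surface delivery and self-association would not reveal lost binding to a different partner or to heparan sulfate, which often depends on basic residues.

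The next possibility is that the mutant is misplaced in real podocytes, which neither transfected cells nor glomerular blots would show. Alternatively, cleavage itself is required, perhaps briefly during glomerular maturation. Scarce fragment in healthy kidneys does not exclude that.

We suggest first examining kidneys from the first postnatal week, before extensive injury, by high-resolution staining for the protein and its partners. Compare partner binding by co-immunoprecipitation, test heparin binding, and blot wild-type neonatal glomeruli for the fragment. Correct localization with lost binding favors the first explanation, early mislocalization the second, and a developmental burst of cleavage the third.

In parallel, test the glutamine mutant in a small panel that separates charge from cleavage: arginine alone changed to leucine or alanine, lysine alone changed, and variants that keep both but alter a neighboring residue. Proline immediately after the cut usually blocks trypsin-like proteases, although it can disturb folding. Screen each for binding, localization and resistance to the relevant protease, checking that substantial cutting does not shift to the retained lysine. The present mutant is a valuable control, since a functional assay that it fails is the one you need for choosing a replacement.

A resistant variant that passes would justify a new line, though it may still be partly defective. Before expansion, compare survival, urine albumin and podocyte ultrastructure in the first homozygotes with wild types, your knockout and, if available, a protease knockout. Resembling your knockout rules the allele out, while sharing the protease knockout's defects suggests that normal cleavage is needed. Measure residual cleavage in nephrotic glomeruli, since culture can hide it, and score protection before any defects of the allele appear.

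If cleavage proves necessary for development, an allele switched on in adult podocytes is better. If function and resistance cannot be separated, try a site-masking antibody or protease inhibitor in wild-type rats.

Meanwhile, maintain the lines by crossing heterozygotes to wild types, and agree humane endpoints with your veterinarian. The present homozygotes are unsuitable for the nephrosis study because their baseline disease would obscure any protection.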